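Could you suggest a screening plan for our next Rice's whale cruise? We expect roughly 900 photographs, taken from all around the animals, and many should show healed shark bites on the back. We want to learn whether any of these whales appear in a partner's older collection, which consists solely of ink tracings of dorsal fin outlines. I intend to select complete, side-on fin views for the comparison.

Your partner's collection holds only outlines, so every match must rest on the shape of the fin's edge. That makes your selection rule the right one.

An angle cutoff costs evidence when body marks carry the identification, since the depressed cookiecutter scars of Rice's whales can show well in oblique frames. Here, even a beautifully clear scar has nothing to be compared with. Meanwhile, an oblique view foreshortens the outline, altering the apparent shape of the one feature that both collections share.

First, select frames with the whole fin visible, either broadside or only slightly turned. Next, check that focus and contrast let you follow the edge and its notches. Choose the best frame of each animal, trace it, and have two examiners compare it with the older drawings. Accept a match when both agree and there is a conspicuous shared feature. Record whales with featureless fins as impossible to assess against this collection.

Go ahead with your side-on standard, and leave the oblique frames out of this comparison.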